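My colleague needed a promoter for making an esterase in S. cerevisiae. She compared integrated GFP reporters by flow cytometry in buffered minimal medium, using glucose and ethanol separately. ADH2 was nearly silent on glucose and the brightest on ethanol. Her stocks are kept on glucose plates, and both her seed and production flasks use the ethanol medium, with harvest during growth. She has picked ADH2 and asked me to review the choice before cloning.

Most people would take the brightest promoter from the ethanol screen, and here that is right. Such a screen misleads when production relies on a minimal glucose batch running out of sugar, because ADH2 can be far weaker after that transition than in ethanol-grown cells. Her production cells grow on ethanol from the seed flask onward, so she has already measured the relevant condition. She should clone the esterase behind ADH2 and confirm growth and enzyme titre as usual.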